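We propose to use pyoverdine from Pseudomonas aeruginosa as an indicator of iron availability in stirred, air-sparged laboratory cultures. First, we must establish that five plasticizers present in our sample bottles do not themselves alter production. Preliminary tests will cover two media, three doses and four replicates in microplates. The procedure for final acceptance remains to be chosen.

The many combinations proposed here all rest on one culture format. Any bias belonging to that format will run through them all, so their number offers no protection. In fly genetics, a regulatory fragment used to drive a rescue can itself upset behaviour, by an unknown route. Changing the activator or insertion site keeps the fragment, and the misleading result with it.

Changing medium likewise keeps the well. If scarce oxygen caps production there, an interfering plasticizer could be accepted, and its effect in the sparged cultures later misread as extra iron.

Whatever the mechanism, a plate negative in two media doesn't establish that pyoverdine is unaffected in aerated culture. Please retest all five in flasks at one-tenth fill and about 180 rpm, at the top dose allowing normal growth, and confirm any that pass in your sparged cultures before accepting them. Include parallel plates, solvent controls for each format and at least three biological replicates. Compare density-normalized treated-to-control ratios, and obtain a flask dose response for anything that acts only there.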